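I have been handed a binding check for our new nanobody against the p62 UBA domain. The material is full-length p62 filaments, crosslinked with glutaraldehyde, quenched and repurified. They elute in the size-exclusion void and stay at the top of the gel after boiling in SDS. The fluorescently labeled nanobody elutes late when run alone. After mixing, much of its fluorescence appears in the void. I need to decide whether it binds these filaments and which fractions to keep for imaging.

Do I need to hunt for a later complex peak? With native p62 I would, because a UBA nanobody can disperse oligomers despite an intact PB1 domain. These subunits, however, are covalently joined and survive boiling in SDS, so a nanobody cannot pull them apart. The complex belongs in the void, and I can read the fluorescence there as binding in the usual way. I will check specificity with an irrelevant nanobody carrying the same dye, then pool the void fractions for imaging. My conclusion will cover this crosslinked preparation.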